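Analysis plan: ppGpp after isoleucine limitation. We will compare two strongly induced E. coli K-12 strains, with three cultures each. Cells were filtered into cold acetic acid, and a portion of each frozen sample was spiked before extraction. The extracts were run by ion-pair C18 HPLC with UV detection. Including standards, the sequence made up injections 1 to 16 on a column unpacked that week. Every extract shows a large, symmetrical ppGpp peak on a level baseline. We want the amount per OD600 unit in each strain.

We will integrate the ppGpp peaks as recorded and convert their areas to amounts using the standards.

That reading would be doubtful on a column that had already received some 30–50 injections. By then, divalent metals have probably built up enough to spread part of the ppGpp into a flat component that integration misses, and a wash with 50 mM EDTA at pH 8.0 is the remedy. Our column was new and finished the job at injection 16, so it has no such history, and the symmetrical peaks agree. No wash or reinjection is needed for these data. The signals are also large and the baseline level, so a second separation by anion exchange is unnecessary.

The calculation will proceed as usual:

1. Subtract each unspiked area from its spiked partner, and divide by the area of the same amount of pure standard to obtain recovery.
2. Divide the measured ppGpp by that recovery and by the OD600 units extracted.
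3. Report every culture's value and the difference between strains, with a confidence interval based on cultures as replicates.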